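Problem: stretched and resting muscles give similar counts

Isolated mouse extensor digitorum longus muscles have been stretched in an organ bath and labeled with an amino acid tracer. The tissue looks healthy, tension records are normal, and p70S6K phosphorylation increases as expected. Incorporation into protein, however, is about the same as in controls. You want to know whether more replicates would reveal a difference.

**Likely cause:** Suspect the bath first. Krebs-Henseleit buffer can sustain stretch-induced mTOR signaling without a detectable synthesis response, and adding glucose plus 1× MEM amino acids does not cure this. Your positive blot therefore does not rule out the medium.

**Remedy:** Before expanding the groups, switch to high-glucose DMEM (25 mM) for preincubation, stretch and labeling. Rerun a few stretched and resting muscles, including signaling controls, and judge success by increased tracer incorporation. This fix has not been widely tested, so validate it separately for other muscles or stimuli.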